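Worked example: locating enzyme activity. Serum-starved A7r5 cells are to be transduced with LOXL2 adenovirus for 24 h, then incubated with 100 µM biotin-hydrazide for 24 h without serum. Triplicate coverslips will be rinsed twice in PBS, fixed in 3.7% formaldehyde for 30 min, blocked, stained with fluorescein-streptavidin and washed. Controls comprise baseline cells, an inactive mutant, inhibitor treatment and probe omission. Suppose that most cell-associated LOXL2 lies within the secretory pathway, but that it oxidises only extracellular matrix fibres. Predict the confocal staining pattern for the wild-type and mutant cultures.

Biotin-hydrazide labels the aldehydes that LOXL2 leaves on its substrates, so fluorescence should follow the oxidised matrix, wherever most of the enzyme happens to reside.

Could the fixative, itself an aldehyde, create a misleading pattern? That would require plenty of free probe to remain at fixation. Here labelling takes place in living cultures, and two rinses remove most unbound probe before formaldehyde arrives. Any residue would contribute similarly to wild-type and mutant coverslips. Endogenous biotin is also shared, and without a permeabilisation step streptavidin has limited access to it. Neither would generate fibres that depend on an active enzyme.

The straightforward prediction therefore holds. Wild-type cultures should show bright extracellular fibres between, beneath and around the cells, with no corresponding signal from the LOXL2 in the endoplasmic reticulum or Golgi. Mutant cultures should show only faint matrix staining from endogenous lysyl oxidases, resembling baseline cells however much mutant protein they make. Inhibitor should reduce the fibres to baseline or below, and probe omission should leave them dark.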